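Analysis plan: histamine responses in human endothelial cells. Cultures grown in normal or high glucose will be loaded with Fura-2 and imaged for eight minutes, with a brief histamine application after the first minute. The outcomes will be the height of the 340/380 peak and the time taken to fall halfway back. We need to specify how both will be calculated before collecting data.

We will choose the baseline after recording eight minutes without histamine in each glucose condition. In cultured rat oviduct cells, the two Fura-2 signals can decline unequally, so a constant baseline can misstate both outcomes. Whether our endothelial cultures behave similarly needs checking.

Both channels and their ratio will be plotted with and without background subtraction. If drift is negligible relative to our smallest response, or disappears on subtraction, we will use the pre-histamine mean. Otherwise, we will repeat with far fewer exposures to see whether illumination contributes.

Our first candidate correction will be D(t) = a·exp(−bt), fitted to the whole-field ratio before histamine only, since late frames may still contain response. It will be accepted only if fitting the first minute of the histamine-free recordings predicts their other seven. We will then multiply each ratio by D(0)/D(t), confirm that nonresponders remain level, and recalculate the outcomes across the uncertainty in b. If the prediction fails, we will reject the correction and investigate the source before comparing the groups.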